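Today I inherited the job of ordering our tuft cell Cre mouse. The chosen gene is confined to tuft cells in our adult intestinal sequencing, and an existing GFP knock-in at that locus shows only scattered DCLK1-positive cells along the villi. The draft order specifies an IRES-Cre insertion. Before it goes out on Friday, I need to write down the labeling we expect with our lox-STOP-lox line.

My instinct is to write "tuft cells only," but what does the GFP actually establish? It fades once transcription ends. A cell that excises a STOP cassette hands that change to all its progeny, so I need the gene's history as well.

I remember that BCMA, encoded by Tnfrsf17, looks just as tidy in adults, where only antibody-secreting cells express it. Yet constitutive Cre there colors the whole mouse, probably through its fleeting expression in 4- and early 8-cell embryos.

So before Friday I will pull embryo RNA-seq and read our gene one stage at a time: oocyte, zygote, each cleavage, morula, blastocyst, then implantation and the days just after. Averaging could bury a spike, and an empty blastocyst value clears nothing.

If I find early transcripts, I will write "at risk of mosaic or global labeling" and propose CreERT2 with adult induction and uninduced controls. If I find none, I will write "provisionally tuft cells," since nobody has established how much expression suffices. In both cases, I will check blood and several organs from the first reporter litter against Cre-negative siblings.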